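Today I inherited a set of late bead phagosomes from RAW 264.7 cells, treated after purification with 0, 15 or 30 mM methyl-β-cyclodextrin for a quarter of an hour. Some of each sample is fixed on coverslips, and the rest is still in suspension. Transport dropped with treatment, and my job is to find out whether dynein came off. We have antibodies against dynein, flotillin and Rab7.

Stalled transport doesn't prove that motors left. I expect dynein to stay but lose its clustering, while Rab7 and flotillin fall by around half. Using either as my loading control would turn constant dynein into a twofold gain.

So I'll count by beads, reading OD600 against a standard curve, load equal numbers, and plot each protein's linear-range signal against dose. On the coverslips, I'll trace each perimeter, taking the mean for amount and the standard deviation for patchiness. Labs disagree about retention, so I'll believe it only if my blots and images both show it.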